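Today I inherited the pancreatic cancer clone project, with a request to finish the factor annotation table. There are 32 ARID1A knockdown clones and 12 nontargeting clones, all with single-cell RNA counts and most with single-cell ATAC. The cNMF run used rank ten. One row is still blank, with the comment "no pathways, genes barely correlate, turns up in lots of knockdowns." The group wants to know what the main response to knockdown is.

What catches my eye is that such an incoherent factor keeps following the loss of a chromatin regulator. If cells derepress different genes, NMF could bundle them together despite their differences. Writing "residual" might erase the main response, and inventing a state name would claim a likeness I haven't shown.

I'll first confirm that both arms were factorized together, normalize each cell's usage to one, and check the knockdown increase. I also need to know whether baseline identity already has its own factor.

Are the cells alike? For each factor I'll take 20 top genes and the upper 5% of cells with nonzero usage, then make 200 draws of up to 100 cells. I'll record median pairwise Pearson correlations for cells and for genes, benchmarked against a coherent program. Equally sampled usage bins will show whether gene coherence ever emerges. For a variability axis, it shouldn't.

Are high-usage clones more spread out? For those with at least 20 cells, I need the median distance to their centroid in 30 principal components, and its Spearman correlation with median usage.

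The deciding question is whether noise would do the same. I'll make 30 shuffled matrices from 1,500 variable genes plus this factor's top 50, permuting every gene independently, and refit each at rank ten. All 300 null factors get a similarity score and a correlation with the original dispersions. P is (1 + null values at least as extreme)/301, using the lower tail for similarity and the upper for dispersion correlation.

Depth could still fool me, so the associations must survive depth matching and hold among knockdowns alone. For independent evidence, I'll correlate all ten factors' clone-level usage with median ATAC entropy across cells at well-detected regulatory peaks, looking for a positive link particular to this one. In another line I would look for these properties, whatever the genes.

If the tests agree, the row reads "signature-poor axis of transcriptional variability." If usage follows quality, it reads "technical," and otherwise "unresolved." The pattern isn't universal across lines, and none of this would show that variability causes adaptation.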